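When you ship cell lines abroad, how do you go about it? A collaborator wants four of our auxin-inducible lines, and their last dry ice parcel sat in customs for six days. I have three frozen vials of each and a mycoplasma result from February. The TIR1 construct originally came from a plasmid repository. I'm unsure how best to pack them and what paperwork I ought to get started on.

I'd send one vial of each on dry ice with a specialist courier, such as World Courier, that replenishes it during customs holds. Keep the other two until your collaborator confirms recovery, and expand one soon to rebuild your stocks.

Start the paperwork now:

- Ask your technology transfer office for an MTA and an export check. Repository terms often restrict passing on TIR1 derivatives, and the parental line may have its own conditions.
- Have the recipient confirm import and GMO permits, find out what held up the last parcel, and get a broker to review the documents beforehand.
- Prepare a customs invoice and a letter stating species, non-infectious status, research use and any bovine serum content.
- Retest for mycoplasma unless February's result covers these frozen batches.

Have a trained shipper confirm the classification, since engineered cells may fall under UN3245. Put the vials in a sealed secondary container with absorbent, inside a thick, vented polystyrene shipper with a cardboard outer. Use about 20 kg of dry ice, labelled UN1845 with its net weight, and ship on a Monday.

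If replenishment isn't available, hire a liquid nitrogen dry shipper, which typically holds for ten days or more. Live flasks are only worthwhile when clearance is reliably quick.

Include the parental TIR1 line if they lack it, and email the culture and auxin conditions ahead.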